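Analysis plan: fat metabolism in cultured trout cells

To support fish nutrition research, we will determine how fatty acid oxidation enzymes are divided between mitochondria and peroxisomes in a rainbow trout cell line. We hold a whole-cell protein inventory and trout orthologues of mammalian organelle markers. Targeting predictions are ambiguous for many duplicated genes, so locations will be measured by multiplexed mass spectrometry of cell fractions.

A marker pilot comes first, because our expectations derive from one human line and findings vary between laboratories. After mild isotonic homogenisation and 200 × g clearance, we will take nine pellets, stepping up to 120,000 × g, retain the supernatant, and compare each protein's fractional distribution with markers.

Size probably lets this series resolve peroxisomes from mitochondria where density sorting on 8–18% iodixanol leaves them close. We anticipate more difficulty with lysosome/mitochondrion, peroxisome/endoplasmic reticulum (ER) and ER/plasma membrane. Our fallback is pelleting followed by denser iodixanol, which bands mouse liver peroxisomes well below mitochondria.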